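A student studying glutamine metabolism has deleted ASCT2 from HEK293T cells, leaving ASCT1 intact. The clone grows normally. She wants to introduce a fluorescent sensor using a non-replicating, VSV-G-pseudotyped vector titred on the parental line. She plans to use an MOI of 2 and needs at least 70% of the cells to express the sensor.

Question 1. When does losing ASCT2 make a titre misleading?

It does so when entry depends on ASCT2. A BaEV vector left with only human ASCT1 can lose about a thousandfold in effective titre, despite strong cell fusion.

Question 2. Does that apply to her experiment?

It does not, because her vector carries VSV-G, which enters independently of both transporters.

Question 3. What dose should she use?

She should keep her planned dose. The usual estimate, f = 1 − exp(−2), predicts about 86% positive cells, comfortably above her target.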